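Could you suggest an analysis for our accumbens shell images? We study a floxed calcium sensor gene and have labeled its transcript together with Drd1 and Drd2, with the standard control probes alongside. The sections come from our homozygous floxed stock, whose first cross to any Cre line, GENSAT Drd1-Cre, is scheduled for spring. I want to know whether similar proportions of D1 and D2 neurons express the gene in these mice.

The usual approach compares neighboring D1 and D2 cells, which can mislead once GENSAT Drd1-Cre is present because both may lose the transcript. That situation calls for Cre-negative and germline-null references. Your stock has never encountered Cre, so go ahead with the direct comparison. Set thresholds from your control probes, assign cell types with the target channel hidden, and calculate each type's positive fraction per mouse. Report the mean paired difference with its confidence interval, treating animals as replicates. You need no additional genotypes for this question.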